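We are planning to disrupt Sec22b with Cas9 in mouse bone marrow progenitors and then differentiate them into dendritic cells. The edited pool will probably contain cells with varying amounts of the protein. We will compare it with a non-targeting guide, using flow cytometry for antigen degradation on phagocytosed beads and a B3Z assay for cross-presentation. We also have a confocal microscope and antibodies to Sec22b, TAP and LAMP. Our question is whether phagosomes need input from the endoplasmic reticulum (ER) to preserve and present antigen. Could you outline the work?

Add antibodies to IRAP (insulin-regulated aminopeptidase) and syntaxin 6, because these two storage endosome markers determine how you can read your assays.

In mouse bone marrow-derived dendritic cells cultured with GM-CSF, the Sec22b hairpin TRCN0000115089 almost completely removes their peripheral staining. TAP and LAMP are unaffected, so your present panel would overlook it. Meanwhile, knocking out IRAP makes phagosomes mature sooner, degrades antigen faster and impairs cross-presentation, although calnexin and TAP are delivered normally. Both of your readouts could thus change without any ER failure. It is not established that Sec22b knockout causes the same marker loss, so test your pool before treating it as exempt.

1. Set aside edited and non-targeting cells from the cultures that will go into the functional assays, and fix them side by side.
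2. Co-stain one set for Sec22b and IRAP, and another for Sec22b and syntaxin 6.
3. Choose confocal settings at which the brightest cells are unsaturated, and keep them identical between edited and control samples.
4. Outline individual cells. Record Sec22b and the peripheral marker signal for each one.
5. Plot each marker against residual Sec22b, with the controls on the same axes. Concentrate on the most depleted cells, since unedited neighbours could mask a loss in the pool average.
6. Run the degradation and B3Z assays as planned, and interpret them alongside the plots.

If you want a further specificity control, re-expressing guide-resistant Sec22b is sensible, though rescue would not reveal which route causes a defect.

Should both markers hold steady in well-depleted cells, this confound is unlikely and the usual ER interpretation is reasonable in that respect. Should they drop markedly, describe any faster degradation or weaker presentation as a consequence of Sec22b editing, show the marker plots with it, and reserve the ER claim until you have independent evidence.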